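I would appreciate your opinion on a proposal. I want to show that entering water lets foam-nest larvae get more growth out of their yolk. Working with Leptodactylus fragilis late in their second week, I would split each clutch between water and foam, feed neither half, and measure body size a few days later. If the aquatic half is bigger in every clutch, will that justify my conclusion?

Most people would start as you have, by withholding food and comparing sizes. That can show that larvae end up larger in water, but it cannot show that both groups lived on yolk alone.

Larvae moved at about 12 days have brown-filled guts, signs of feces and no visible yolk after two days in apparently clean water. Their smaller, foam-building siblings are still full of yolk. Quicker use of yolk probably helps the swimmers grow, and they probably swallow something too, with an uncertain effect on growth.

I would change the plan in three ways. First, photograph the bellies of both groups at the split and at matched ages during the next two days, recording yolk and other contents separately. Second, base any conversion claim on dry masses collected before other contents appear. Third, attribute the size gap to the whole change of conditions, since foam-making effort, crowding and waste buildup differ too.

Where you find unexplained contents, write that larvae grew larger in water and that yolk use and incidental feeding may both have contributed.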